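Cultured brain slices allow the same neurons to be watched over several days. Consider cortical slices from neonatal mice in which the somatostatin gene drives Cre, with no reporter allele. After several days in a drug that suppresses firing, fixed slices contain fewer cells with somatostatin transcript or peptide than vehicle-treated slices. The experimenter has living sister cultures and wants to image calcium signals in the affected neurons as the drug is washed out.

A Cre-dependent calcium indicator might seem certain to miss these neurons. Recombination, however, depends on Cre protein, which can be present after the driver gene's own products become undetectable. Evidence for this comes from limited work in neonatal mice with other drivers, so verify it in the cultures.

On the intended day of transduction, fix treated and vehicle sister slices. Stain for Cre together with somatostatin peptide, and separately with its transcript. For each donor animal, divide the number of Cre-positive cells lacking somatostatin by the total number containing Cre. If the drug increases this ratio and leaves the total steady, the affected neurons remain accessible.

Apply the indicator promptly in a fast vector. Herpes simplex vectors express within about three days, whereas AAV usually needs weeks to peak. Image all labeled neurons and classify them by staining afterward, using Cre-negative slices to assess leak. Rejecting somatostatin-negative cells would discard the very neurons under study. If the stain shows that Cre has also disappeared, transduce earlier or use a permanent lineage label.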